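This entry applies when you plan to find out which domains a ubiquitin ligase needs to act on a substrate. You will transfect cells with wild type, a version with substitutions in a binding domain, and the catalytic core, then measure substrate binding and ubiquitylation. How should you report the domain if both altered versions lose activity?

Do not call it required yet. In HEK293T cells, DTX2's WWE point mutant fails to induce tankyrase fragment monoubiquitylation and its core fails to bind, yet overexpressed DTX2 lacking the WWE domains does both.

Check your ligase by deleting only the domain. Run that beside wild type, point mutant and empty vector at two or three doses, comparing matched soluble levels. If the deletion fails, confirm folding before declaring a requirement. If it works, the intact protein may still use the domain, so report that the remainder is sufficient in this assay.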